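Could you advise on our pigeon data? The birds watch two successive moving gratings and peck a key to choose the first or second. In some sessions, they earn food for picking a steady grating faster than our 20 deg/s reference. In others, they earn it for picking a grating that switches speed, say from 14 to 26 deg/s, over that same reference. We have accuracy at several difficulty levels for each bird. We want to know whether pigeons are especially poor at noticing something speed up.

These choices arise from whatever cue earns food, and a bird can earn it just by picking the grating that finishes faster. In your example, that means telling 26 from 20, a gap of 6, although the switch spans 12. Scoring the span would double that bird's apparent threshold, and dividing by 14 would exaggerate it further.

I would therefore express the switching sessions as (v_end − 20)/20 and the steady sessions as (v_test − 20)/20. Fit each bird's two curves and read both at 75% correct. Present the whole span only as a labelled second analysis.

Then divide each bird's switching threshold by its steady threshold and obtain a confidence interval. Assuming equal, independent Gaussian noise on speed estimates, expect 1 if it compares final speeds and 0.71 if it compares the changes within gratings. Only a ratio reliably above 1 suggests a special difficulty.

Add equal-speed probes of unequal duration to the steady sessions, testing choices binomially against 50%. Preferring the longer grating suggests use of distance, and avoiding it suggests use of duration.

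Similar thresholds won't prove what the birds attend to. To test the switch alone, vary base speeds widely between gratings.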